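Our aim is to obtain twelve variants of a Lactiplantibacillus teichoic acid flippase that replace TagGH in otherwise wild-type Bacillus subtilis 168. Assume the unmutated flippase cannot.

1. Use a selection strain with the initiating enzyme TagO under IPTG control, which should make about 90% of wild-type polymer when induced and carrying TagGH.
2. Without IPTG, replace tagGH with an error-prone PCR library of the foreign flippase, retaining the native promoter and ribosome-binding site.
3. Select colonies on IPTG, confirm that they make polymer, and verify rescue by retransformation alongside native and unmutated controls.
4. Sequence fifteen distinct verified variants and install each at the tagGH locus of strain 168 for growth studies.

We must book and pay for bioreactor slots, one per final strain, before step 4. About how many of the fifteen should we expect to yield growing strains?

Losing TagGH does more harm than leaving the wall short of teichoic acid. Once TagO commits lipid carrier to the pathway, unexported polymer traps carrier that peptidoglycan synthesis also needs. That is why the replacement is tolerated without IPTG. It also means I cannot read rescue as ordinary complementation, where a little activity is often enough. Each variant must keep pace with whatever TagO feeds it, and step 4 changes that supply.

I am not very worried about false positives within the selection strain. Checking for polymer excludes colonies that simply shut the pathway down, and retransformation excludes unlinked suppressors. Keeping the native promoter, ribosome-binding site and locus should preserve flippase expression. However, all these checks take place with inducible TagO.

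At first, the 90% figure reassures me. If it meant that native TagO pushes only about a tenth harder, many variants should transfer. But it is an expected amount of finished polymer in cells with an efficient native exporter. Wall content also depends on chain length, precursor supply and available attachment sites, so it can approach normal while TagO activity remains well below normal. It does not tell me how quickly carrier would become trapped behind a slow flippase in strain 168.

I also doubt that these variants will have much spare capacity. They come from one round of mutagenesis of a protein that fails, and barely adequate improvements should be much more common than excellent ones. Forming a colony demands no safety margin. Since all fifteen face the same increase in supply, they could fail together, so three spares offer little protection.

My expectation is therefore a handful of growing strains, perhaps five, with none a real possibility. That number is a rough judgment, but I am fairly confident that the outline does not justify paying for twelve.

I would hold the booking and extend step 3 by restoring tagO under its native promoter in each verified strain, with a TagGH strain alongside to show that the transformation works. I would then book slots only for variants that give healthy, polymer-producing transformants at about the control frequency, since rare survivors are likely to be suppressors.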